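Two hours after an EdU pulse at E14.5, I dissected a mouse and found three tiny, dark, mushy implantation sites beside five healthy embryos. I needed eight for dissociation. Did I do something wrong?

Almost certainly not. Those sound like resorptions, and tiny, dark, mushy sites died days ago, so a two-hour EdU pulse can't have caused them. Sporadic losses are normal in mice. Three of eight is on the high side, but means little in one dam.

Go ahead with the five healthy embryos, keeping them separate if you need individual samples, and record the resorptions. Next time, set up two or three pregnant dams to get eight, which also covers variation between litters. A gain of about 2 g by E8 to E10 is a useful sign of pregnancy.

If several dams show similar losses, check maternal age, disturbance in early pregnancy and colony health. In a heterozygous intercross, losing about a quarter suggests a lethal genotype, so genotype the survivors.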